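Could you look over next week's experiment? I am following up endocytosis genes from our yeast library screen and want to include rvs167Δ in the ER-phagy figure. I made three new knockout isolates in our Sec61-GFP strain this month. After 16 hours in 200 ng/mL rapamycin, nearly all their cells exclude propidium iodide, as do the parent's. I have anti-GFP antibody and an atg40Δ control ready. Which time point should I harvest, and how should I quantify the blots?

Harvest at 16 hours. Overnight assays go wrong when a library strain's health hides how poorly a new knockout survives, as can happen with severe actin-patch defects. Your isolates are newly made and already survive the full treatment, so that concern does not apply.

Grow all three to log phase alongside the parent and atg40Δ. Collect untreated samples, add your usual rapamycin dose, and collect again the next morning. Blot for GFP, divide free GFP by free plus fused GFP in each lane, and normalize to the treated parent.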